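You might decide that yeast lays down no new histones at a repaired chromosome break, since the acetyl group that identifies them fails to accumulate there. You would be wrong. They do arrive, and sirtuin enzymes probably remove the group too quickly for us to see it.

You could make the opposite error in mouse cortex, taking abundant pairs of sister astrocytes as proof of continuing division. Division has almost finished, and the pairs probably persist because they have stopped drifting apart. In each case, lifetime is mistaken for production.

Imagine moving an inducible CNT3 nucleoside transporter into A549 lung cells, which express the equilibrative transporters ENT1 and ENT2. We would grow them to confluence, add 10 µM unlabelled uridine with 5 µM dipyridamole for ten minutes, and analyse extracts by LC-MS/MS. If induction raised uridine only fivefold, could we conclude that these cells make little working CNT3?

Once more we have a single snapshot, and anything that prolongs residence will fill it without faster arrival. Dipyridamole blocks both equilibrative routes out. Uridine in uninduced cells could then persist like those astrocyte pairs, compressing the ratio and leading us to abandon a useful line.

We couldn't conclude that yet. In HEK293 cells, dipyridamole roughly halves the uridine ratio by nearly quadrupling controls while doubling induced signals, whereas 50 nM nitrobenzylthioinosine keeps controls low. Trapping is unproven even there, so for A549 we have only a suspicion. Test both inhibitors and neither, each with substrate-free blanks. If dipyridamole is responsible, the controls should fall and the ratio widen without it. Use the best measured ratio, and test each substrate separately, because gemcitabine in HEK293 cells pays no such price.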